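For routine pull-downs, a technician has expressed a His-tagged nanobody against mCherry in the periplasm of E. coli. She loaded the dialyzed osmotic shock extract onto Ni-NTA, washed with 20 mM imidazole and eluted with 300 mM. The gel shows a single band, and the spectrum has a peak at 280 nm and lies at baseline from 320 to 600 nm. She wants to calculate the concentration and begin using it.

Each measurement reports a different part of the sample. A stained gel displays proteins, so one band means that other proteins are scarce. A spectrum sums everything that absorbs light, including substances that the gel misses.

The two can disagree when a protein is secreted by methanol-induced Pichia. A yellow pigment can then accompany it through salt and imidazole washes, adding a broad peak near 400 nm. That calls for an on-column wash with 20 column volumes of 1% lauryldimethylamine N-oxide and then 30 without detergent.

This nanobody came from E. coli, and its spectrum is flat throughout 350–500 nm. There is no such pigment to remove, so the ordinary purification stands.

The absorbance at 280 nm can therefore be assigned to the nanobody. From A = εcl, it follows that c = A/(εl), where ε is the molar extinction coefficient calculated from the sequence and l is the path length in centimeters. She should blank against elution buffer, calculate the concentration, exchange into her pull-down buffer and proceed.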